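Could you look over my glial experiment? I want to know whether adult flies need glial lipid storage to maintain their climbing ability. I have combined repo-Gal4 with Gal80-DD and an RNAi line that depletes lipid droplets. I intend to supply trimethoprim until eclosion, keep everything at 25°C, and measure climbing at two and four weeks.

Rear both knockdown and control crosses at 18°C on 1 mM trimethoprim, then give newly emerged adults drug-free food at 25°C. With warmer rearing, Gal80-DD may let enough RNAi through to harm developing glia, and your first measurement would mistake that for adult decline.

Add a day-1 climbing test, and score glial droplets in larvae and day-1 adults. These should resemble controls, whereas eclosion counts and reporters can overlook early knockdown. The advice comes from a neuronal driver, so pilot repo-Gal4 at both temperatures, with and without the drug.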